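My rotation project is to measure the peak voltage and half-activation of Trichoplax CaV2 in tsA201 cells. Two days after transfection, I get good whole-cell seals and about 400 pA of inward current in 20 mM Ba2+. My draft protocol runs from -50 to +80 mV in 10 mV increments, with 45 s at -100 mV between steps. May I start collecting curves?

Make one change first: begin each step directly from a 50 ms hyperpolarization to -200 mV. In Ba2+, this channel gives progressively less current each time you pulse it, and neither 45 nor 60 s at your holding potential prevents that. The upper end of your curve would be undersized, likely making both estimates too negative. The brief hyperpolarization stops the decline, although nobody knows why. Confirm that repeated +10 mV responses stay even with it and sag without it, check that leak remains steady, and then collect your curves.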